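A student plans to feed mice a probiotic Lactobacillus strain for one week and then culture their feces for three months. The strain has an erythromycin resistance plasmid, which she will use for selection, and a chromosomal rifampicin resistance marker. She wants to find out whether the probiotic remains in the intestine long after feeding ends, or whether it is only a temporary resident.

**1. Would negative feces show that the probiotic has gone?**

No. Derivatives of one Klebsiella pneumoniae strain can persist in streptomycin-pretreated male mice for two to three months after fecal detection ends, at roughly 10 to 100 times the nominal fecal limit. Whether her Lactobacillus does this is an open question, so she should check.

**2. What should she do at the endpoint?**

She should keep all fecal-negative mice until then, collect fresh feces, and take proximal intestine, ileum, cecum and colon contents separately at necropsy. She should dilute and plate these side by side, with uninoculated and shedding mice as controls. Because plasmid loss mimics clearance, she needs rifampicin plates as well as erythromycin plates, and she must confirm colony identity.

**3. How should she report the outcome?**

She should give shedding duration separately from each segment's load, detection limit and fraction of positive mice. Growth from segments alone means carriage without detectable shedding. Wholly negative cultures can miss low loads, so they neither prove clearance nor validate earlier negatives. In that case she should write "undetected" and list the sites and limits.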